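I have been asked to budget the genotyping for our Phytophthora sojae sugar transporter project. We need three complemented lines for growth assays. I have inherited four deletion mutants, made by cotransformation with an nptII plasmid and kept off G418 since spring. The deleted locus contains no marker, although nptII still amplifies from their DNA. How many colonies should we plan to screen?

The arithmetic is lines wanted divided by (fraction correctly edited × fraction of those expressing). If I provisionally assume a third and a half, I need about eighteen colonies. But that assumes the colonies are real transformants, which depends mostly on my recipient.

I could budget for another drug because nptII is still there, but that is probably unnecessary. Once the old copy is fully silent, it contributes negligible background, and a new copy works. A partly silent line is what would wreck my estimate, by filling the plates with untransformed survivors.

So I will pay for recipient checks first. I want no growth at all on 50 μg/ml G418, judged beside wild type and a resistant line, and no nptII message by RT-PCR with actin and resistant controls working. Protoplasts given no plasmid must regenerate well on plain medium and give nothing on G418. Experience with this is slim, so I need that control myself.

Then I will transform with fresh nptII and a guide-resistant donor, measure both fractions in a first batch of purified lines, and revise the budget.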